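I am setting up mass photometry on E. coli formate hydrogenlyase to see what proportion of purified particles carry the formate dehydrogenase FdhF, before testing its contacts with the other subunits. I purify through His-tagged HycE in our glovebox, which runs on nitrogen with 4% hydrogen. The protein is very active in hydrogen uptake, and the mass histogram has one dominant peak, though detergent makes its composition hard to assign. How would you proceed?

Histograms like yours can arise when an active core sheds FdhF during purification under hydrogen, possibly because this substrate reduces the complex. Keep growing the cells fermentatively, but work in air from lysis onward. Take the earlier main gel-filtration species, confirm its 80 kDa FdhF band by mass spectrometry, and look for particles about that much heavier than the core. Expect partial occupancy, a damaged [NiFe] site and much lower activity. Your proportion will describe the air-exposed preparation. Evidence comes from one laboratory, so compare both atmospheres using your own cells.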